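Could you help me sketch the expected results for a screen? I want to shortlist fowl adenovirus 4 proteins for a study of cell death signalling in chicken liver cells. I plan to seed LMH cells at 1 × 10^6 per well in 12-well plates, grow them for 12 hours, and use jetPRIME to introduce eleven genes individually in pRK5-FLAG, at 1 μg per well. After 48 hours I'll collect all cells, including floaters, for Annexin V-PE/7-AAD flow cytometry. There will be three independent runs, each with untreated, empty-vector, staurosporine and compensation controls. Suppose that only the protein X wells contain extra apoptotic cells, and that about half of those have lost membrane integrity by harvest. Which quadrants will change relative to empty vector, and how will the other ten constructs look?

With Annexin V-PE on the horizontal axis and 7-AAD on the vertical, protein X will increase both right-hand quadrants by similar amounts, at the expense of the live, lower-left population. The upper-left quadrant should change little. The other ten constructs will resemble empty vector, which may show slightly more death than untreated cells because of transfection.

Early apoptotic cells expose phosphatidylserine but exclude 7-AAD, placing them at lower right. Once their membranes fail, they take up 7-AAD and move to upper right. Collecting floaters keeps these late cells in your count. For illustration, 20 extra percentage points of apoptosis would add roughly ten to each quadrant. Staurosporine should also shift cells to the right.

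Could the plasmid make more protein X than an infection would? It could, and that would matter if you were claiming that X drives death during infection. Here you are choosing candidates, and a reproducible effect absent from ten other genes in the same vector is good grounds for that choice. Protein X goes on your shortlist.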